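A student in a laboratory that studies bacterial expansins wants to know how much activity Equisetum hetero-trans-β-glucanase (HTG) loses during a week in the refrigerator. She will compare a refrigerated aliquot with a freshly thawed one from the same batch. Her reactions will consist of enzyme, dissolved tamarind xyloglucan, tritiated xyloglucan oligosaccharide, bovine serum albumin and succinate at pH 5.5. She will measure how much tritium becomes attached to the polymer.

**1. The usual approach is to assay at HTG's optimum of pH 5.5, which can conceal a real effect. When does that happen?**

It happens when someone tests whether bacterial expansin stimulates HTG to graft insoluble cellulose. That stimulation is slight or absent at pH 5.5, so active expansin can seem useless. Such tests belong at pH 4.5, where stimulation is strongest, with albumin and a matched control.

**2. Does this affect the student's comparison?**

It does not. Her polymer is dissolved xyloglucan, and there is no cellulose in the tube, so there is no stimulation of cellulose grafting to miss. She is measuring HTG alone, for which its optimum is the right condition.

**3. How should she obtain her answer?**

She should assay equal volumes of both aliquots in triplicate, within the linear range, and subtract inactive-HTG blanks. Dividing the refrigerated aliquot's net counts by those of the freshly thawed aliquot gives the fraction of activity remaining. She should keep pH 5.5 and report one minus that fraction as the loss.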